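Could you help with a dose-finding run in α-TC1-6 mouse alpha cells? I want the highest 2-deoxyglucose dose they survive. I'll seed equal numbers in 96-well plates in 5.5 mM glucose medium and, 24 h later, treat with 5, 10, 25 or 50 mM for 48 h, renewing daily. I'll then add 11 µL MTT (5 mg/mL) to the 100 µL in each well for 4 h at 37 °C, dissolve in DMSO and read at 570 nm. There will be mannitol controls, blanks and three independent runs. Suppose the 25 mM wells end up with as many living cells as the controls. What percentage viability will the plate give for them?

The percentage is the blank-corrected absorbance of treated wells divided by that of controls. Each absorbance reflects the number of living cells multiplied by the formazan made per cell. Equal numbers give 100% only if the second factor is the same in both wells and cancels.

Here it is unlikely to cancel. MTT reduction depends largely on NADH and NADPH supplied by ongoing metabolism, with glucose use a major contributor. 2-Deoxyglucose competes with glucose for uptake and phosphorylation, and its accumulated phosphate inhibits glycolysis. At 25 mM it is in about 4.5-fold excess over glucose, and because MTT is added directly to the treatment medium, inhibition continues throughout the four-hour assay. Oxidation of glutamine or pyruvate, and some pentose phosphate activity, can sustain part of the signal, but full compensation is unlikely. Even a one-third fall in reduction per cell would look like the loss of a third of the cells.

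Osmotic stress is a smaller concern, since 25 mM adds only about 8% to the medium's osmolality and the mannitol wells account for it. However, mannitol does not inhibit glycolysis, and blanks contain no cells, so neither corrects the metabolic difference. Independent runs will reproduce the same bias.

The plate will therefore most likely report well below 100% despite equal living cell numbers. A rough guess is 40 to 70%, but the actual figure cannot be calculated from this design, and using it would underestimate the highest survivable dose. Choose the dose by direct live and dead counts, such as Hoechst with propidium iodide, including detached cells and a count at the start of treatment to distinguish growth arrest from death. Confirm regrowth after washout. An ATP or resazurin assay would share the metabolic problem, and washing before MTT may not remove it because the phosphorylated inhibitor lingers inside cells.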